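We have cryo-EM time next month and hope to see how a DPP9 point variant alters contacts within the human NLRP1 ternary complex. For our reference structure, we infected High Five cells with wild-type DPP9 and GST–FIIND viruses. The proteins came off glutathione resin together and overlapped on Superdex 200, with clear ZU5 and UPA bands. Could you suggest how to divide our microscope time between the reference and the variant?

Overlapping bands like yours arise when FIIND binds DPP9 in a rapidly exchanging, micromolar interaction. Wild-type FIIND also forms oligomers that elute with some DPP9. Neither requires the extra UPA that defines the ternary complex. Your UPA band appears because SDS separates subdomains that remain locked together in solution, so you could spend the session imaging particles without the contacts you want.

Before allocating time, remake both samples with an additional virus expressing SUMO–UPA. Place the junction directly at residue 1213, allowing the host's SUMO proteases to expose the native end. This is the essential change, although switching FIIND to M1184V will also reduce oligomers.

Purify as before, cleave off GST, and avoid the void and oligomer fractions. Results elsewhere have been inconsistent, so verify the benefit by SEC–MALS at 0.5–1 mg/ml against your current material. That should fall apart to DPP9 dimer at 190–200 kDa, whereas the new reference should give a doublet whose first component fits to 250–265 kDa. Then screen both new samples, and divide the time according to their occupancy on grids, which may differ from that in solution.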